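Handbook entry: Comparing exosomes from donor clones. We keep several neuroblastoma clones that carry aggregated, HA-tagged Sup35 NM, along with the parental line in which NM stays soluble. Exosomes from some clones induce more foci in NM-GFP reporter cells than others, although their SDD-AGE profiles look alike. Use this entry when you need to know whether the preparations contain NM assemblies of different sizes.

1. Match intact exosomes in PBS for NM content, because total protein is a poor guide.
2. Before adding detergent, cross-link with 0.005% glutaraldehyde for 15 minutes at 37°C. This preserves small oligomers, which SDD-AGE dissociates or resolves poorly.
3. Treat parental exosomes and lysate identically. The lysate should stay monomeric, but these exosomes can smear, so smearing alone does not establish aggregation.
4. Stop the reaction with Tris, run SDS-PAGE, and blot for HA.
5. Compare the proportions of monomer, discrete oligomers, and larger material. Interpret sizes comparatively, because incomplete cross-linking understates them.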